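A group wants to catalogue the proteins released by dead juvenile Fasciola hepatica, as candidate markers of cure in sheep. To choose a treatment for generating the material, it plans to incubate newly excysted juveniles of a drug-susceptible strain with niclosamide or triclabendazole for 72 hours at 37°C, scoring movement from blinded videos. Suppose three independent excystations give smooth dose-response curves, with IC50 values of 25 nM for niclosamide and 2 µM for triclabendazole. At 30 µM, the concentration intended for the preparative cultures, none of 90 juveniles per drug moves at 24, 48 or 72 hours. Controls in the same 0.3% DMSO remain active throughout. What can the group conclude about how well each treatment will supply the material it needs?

The measurement here is movement, and the material wanted is protein released by dead flukes, so I need to see how far one follows from the other.

The movement result looks sound. Three excystations and blinded scoring make a poor batch or observer bias unlikely. DMSO can disturb membranes, but controls in the same concentration stay active, which also clears the medium and three days at 37°C. Both drugs are poorly soluble, yet enough evidently reaches the worms to stop all 90 at every observation.

What else do the drugs do while stopping them? Niclosamide carries protons across membranes and drains ATP. That should silence muscle, but it should also halt secretion, and a juvenile could lie still with its surface sealed and its proteins inside. At 1,200 times the IC50, I expect it eventually kills, though that doesn't tell me when the contents escape.

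Triclabendazole disturbs microtubule-dependent transport and the upkeep of the tegument. At fifteen times its IC50, it could leave a motionless but living fluke shedding surface material. That culture might yield plenty of protein while representing injury, which would be misleading for a marker of cure. The eightyfold difference in potency therefore can't rank the drugs as sources, especially when both will be used at a concentration that saturates the assay.

Stillness at three successive times is tempting evidence of death, but the drug is present throughout, so sustained paralysis would look identical. More videos would not separate the two.

I would conclude that both treatments reliably immobilise these juveniles, that niclosamide does so more potently, and that neither has yet been shown to supply the required material. Before choosing, I would run one small pilot at 30 µM with two checks. I would confirm death by washout followed by a membrane-impermeant viability dye, using heat-killed and vehicle controls, and measure parasite protein released per juvenile into serum-free medium against the vehicle control. I am confident that the present data cannot pick the better treatment, and would not be surprised if the less potent drug released more.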